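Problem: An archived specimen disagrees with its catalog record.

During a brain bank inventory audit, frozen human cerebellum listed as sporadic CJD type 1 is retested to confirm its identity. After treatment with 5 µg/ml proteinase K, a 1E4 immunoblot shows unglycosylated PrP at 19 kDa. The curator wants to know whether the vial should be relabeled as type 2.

Likely cause: After such light digestion, 1E4 can show 19 kDa in type 1 tissue or with protease-sensitive abnormal PrP. This retest establishes no type.

Remedy: Hold off relabeling. Repeat across 0–100 µg/ml enzyme beside type 1, type 2 and non-CJD controls, using both 1E4 and 3F4. Judge the band surviving above 25 µg/ml, usually at 50 or more, where the controls read correctly. A switch to 21 kDa supports the catalog, while persistent 19 kDa with both antibodies supports type 2. The effect is sparsely documented, so watch for it in your type 1 control.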